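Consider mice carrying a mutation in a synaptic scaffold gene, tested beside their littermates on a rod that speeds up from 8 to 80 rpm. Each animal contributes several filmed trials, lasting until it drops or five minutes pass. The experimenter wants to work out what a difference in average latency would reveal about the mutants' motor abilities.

Most people would first compare fall times, T. But a mouse walks for time W, until it first clings through a whole revolution, then stays aboard for a further time R. Without a revolution, W = T. Since T = W + R, differences between genotype means obey ΔT = ΔW + ΔR.

Ending trials at that revolution loses ΔR, while reading ΔT as coordination assumes ΔR is zero. So measure W and T together, subtract, and count revolutions. A deficit in W fits poor coordination. One confined to R, with fewer revolutions, suggests diminished ability or drive to hang on.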